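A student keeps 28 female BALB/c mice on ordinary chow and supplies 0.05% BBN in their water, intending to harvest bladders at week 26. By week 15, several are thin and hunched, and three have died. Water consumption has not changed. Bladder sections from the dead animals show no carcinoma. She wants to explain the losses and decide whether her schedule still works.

**What most likely explains the decline?**
Invasive urothelial carcinoma of the renal pelvis or ureter does. On this regimen, expect it in nearly nine in ten evaluable BALB/c females by weeks 17–20.

**Why are the bladder slides not reassuring, and what would settle it?**
Only about a fifth or fewer develop bladder cancer. She should section both renal pelves and both whole ureters from every mouse, including those found dead. The cause remains an inference without that histology.

**Should she wait until week 26?**
No. She should finish near week 17 and expect losses before then.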